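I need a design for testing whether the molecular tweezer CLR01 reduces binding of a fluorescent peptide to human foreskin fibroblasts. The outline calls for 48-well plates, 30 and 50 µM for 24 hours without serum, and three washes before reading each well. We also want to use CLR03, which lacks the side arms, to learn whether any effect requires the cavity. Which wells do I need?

The second aim depends on a molecule being inactive because one of its functions is gone. That says nothing about what else it does, and anything that shifts the signal in the treatment's direction will eat into the contrast. Worm researchers face this with L-glucose. It isn't metabolised, but it can still mimic ordinary glucose, so a real sugar response gets dismissed as osmotic.

My signal needs cells that remain attached through the washes. If CLR03 costs me cells, I'll see less peptide and might dismiss CLR01's effect as nonspecific.

I couldn't have guessed it from their design, but CLR03 is the more toxic of the pair in these conditions. MTT viability drops above 16.7 µM, while it holds with CLR01 to 50 µM. Matching at 50 µM is out, and 30 µM is suspect.

I'll establish separate limits with MTT and nuclear counts, accepting 90% of vehicle. Provided they pass, I'll add 5 and 15 µM of both compounds for the specificity test. The 30 and 50 µM CLR01 wells get vehicle as their comparator. If only those doses work, I'll write that the cavity's role remains untested.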